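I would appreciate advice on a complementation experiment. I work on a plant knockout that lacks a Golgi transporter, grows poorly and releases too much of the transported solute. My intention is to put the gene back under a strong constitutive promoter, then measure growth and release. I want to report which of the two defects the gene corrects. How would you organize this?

A quick reading could wrongly report that the gene corrects growth alone. Strong overexpression of Arabidopsis ERD1A produces just that appearance: knockout plants grow well but release two- to threefold the normal amount of phosphate, no less than without the transgene. Native-promoter expression corrects their release.

Whether transporters of other solutes act likewise is an open question, so test yours. Make knockout lines carrying the gene under its own promoter, and measure their efflux alongside wild type and the knockout. Use the strong promoter for growth if you wish, but report flux complementation from the native-promoter lines.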